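Seeing hardly any pigment in a fungus grown near an inducing bacterium, I'd have decided that the two must touch. My reading says otherwise. Sparse fungus colours at a distance, while dense growth barely responds, possibly because each cell gets too little inducer. What I take from this is that a poor response may reflect how many users share a supply.

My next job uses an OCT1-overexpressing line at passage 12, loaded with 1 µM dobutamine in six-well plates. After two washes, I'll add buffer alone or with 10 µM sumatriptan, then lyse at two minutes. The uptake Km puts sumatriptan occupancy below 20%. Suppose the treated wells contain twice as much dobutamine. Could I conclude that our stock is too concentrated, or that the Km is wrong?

Again I have several claimants on something fixed, and each may be served less well for the others' presence. OCT1 is my scarce supply, and dobutamine export is the weakened response. The match is loose, because my competitor is a different molecule that can be concentrated within the cell. An influx of 300 pmol/min/mg into 6 µL/mg of cell water could give up to 50 µM in a minute. Thinking only of the bath, I'd discard a good stock or a sound constant.

Neither conclusion would follow. Roughly doubled retention within two minutes is expected for this pair, even so far below Km, although inhibition from inside remains only a plausible explanation. Outside occupancy and uptake-inhibition tests don't tell me how strongly efflux changes. I'll add time-zero wells to verify equal loading, sample at 30 seconds, repeat in empty-vector cells, and measure sumatriptan in the lysates.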